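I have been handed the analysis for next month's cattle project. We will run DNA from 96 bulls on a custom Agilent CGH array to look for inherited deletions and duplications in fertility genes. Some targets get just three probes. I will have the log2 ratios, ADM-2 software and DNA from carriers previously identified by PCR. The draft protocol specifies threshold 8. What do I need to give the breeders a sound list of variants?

ADM-2 rewards length as well as height: its score goes roughly as the absolute mean log2 ratio multiplied by the square root of the probe count, over noise. My three-probe targets could miss threshold 8 while a long, low drift clears it.

In human patients on one custom design, choosing 8 over 6 loses about half the true calls, mainly at two to five probes. That counts unvalidated database matches as true and may depend on sample and locus quality. I should anticipate losses in cattle without assuming the same fraction.

I'll start with array quality, aiming for a derivative log ratio spread no higher than 0.2 and repeating anything at 0.3 or above with fresh or repurified DNA. Those are simply workable limits.

Then I'll call at 6, leaving off Fuzzy Zero because it loses true calls too. An interval needs at least two probes and an absolute mean above 0.3. At least a third of its probes, or two if it has three, must be over +0.5 for a gain or under −0.8 for a loss.

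A trained colleague and I will read every profile, including discarded calls and uncalled stretches, marking candidates likely, possible or unlikely. Anything going to the breeders gets qPCR confirmation.

Is this sure to work? No. Even on the human design, the filter drops about one true call in ten and leaves about half the false ones, some of which also fool readers. Its performance on our array needs checking.

I'll take about ten PCR-confirmed variants of two to five probes and call ordinary-quality arrays from their carriers at both thresholds, filtered and unfiltered. That tells me what gets missed, but not why. If confirmed variants fail the filter, it becomes just a way to rank inspection. Unless 8 finds every variant that 6 does, I'm putting 6 in the protocol.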